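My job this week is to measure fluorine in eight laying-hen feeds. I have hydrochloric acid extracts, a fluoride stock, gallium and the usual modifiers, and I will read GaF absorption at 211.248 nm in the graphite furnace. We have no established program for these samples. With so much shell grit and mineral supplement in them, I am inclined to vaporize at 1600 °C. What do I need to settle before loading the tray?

First I should drop the idea that more mineral calls for more heat. Above roughly 1200 °C the GaF response declines, so I would gain no sensitivity. I would also invite errors. For plain solutions of 0.1 mg/L fluoride, going from 1300 to 1600 °C turns 200 mg/L calcium from a negligible influence into a loss of about 20%. It also takes the upward bias from 400 mg/L phosphorus, as phosphate, from around 20% to 50%. I can't assume that those would balance in my extracts.

So I'll preheat gallium and palladium–zirconium modifier to 1100 °C on a zirconium-coated platform, let it cool, and inject the extract with more gallium and sodium acetate. Pyrolysis will be at 500 °C and vaporization at 1300 °C.

That solves only part of it. Some phosphate bias persists, and 0.5–1.5 M hydrochloric acid takes about 10–30% off the signal. I'll look at each spectrum for overlap, which additions cannot remove. To deal with the suppression, I'll bring all eight extracts near 0.1 mg/L fluoride and quantify them by standard addition.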